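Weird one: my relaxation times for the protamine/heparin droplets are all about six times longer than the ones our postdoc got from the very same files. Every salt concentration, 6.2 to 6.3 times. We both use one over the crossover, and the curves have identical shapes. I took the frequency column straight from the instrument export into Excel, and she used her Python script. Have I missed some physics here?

You almost certainly have a units mismatch, because 6.2 to 6.3 is 2π. The relaxation time is one over the angular crossover frequency, in rad/s. If the export is in Hz, you need τ = 1/(2πf), and using 1/f makes every time 6.28 times too long while leaving the curve shapes unchanged.

My bet is that her script converts and your spreadsheet doesn't, but check before changing anything:

1. Find the frequency units in the export header or instrument settings. If they are unlabelled, look at a raw oscillation trace, where a frequency of 1 means one cycle per second in Hz, or one cycle every 6.28 seconds in rad/s.
2. Search her script for 2*np.pi or similar, and see whether it is applied to that column.
3. If the export is in Hz, her values are right. Divide yours by 2*PI() in Excel, so that a crossover at 1 Hz gives 0.159 s.
4. If the export is already in rad/s and her script multiplies it by 2π anyway, your values are right and the script needs fixing.

The small spread around 6.28 is probably just rounding or a difference in how you each locate the crossover. Your salt trend and fold changes hold either way, and nothing needs remeasuring. If either of you calculated viscosity from the loss modulus divided by frequency, check that too, since it also needs rad/s.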